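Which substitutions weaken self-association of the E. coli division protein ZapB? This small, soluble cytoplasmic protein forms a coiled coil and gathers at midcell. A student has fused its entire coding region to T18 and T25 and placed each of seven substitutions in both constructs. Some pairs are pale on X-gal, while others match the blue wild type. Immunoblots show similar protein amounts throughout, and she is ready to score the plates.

Color reflects cAMP production, which requires T18 and T25 to meet. How often they meet depends on affinity and local concentration. For a membrane protein pairing in the periplasm, anchoring or bridging partners may compensate for lost affinity, which is why one tests its detached domain in the cytoplasm.

ZapB, however, is already cytoplasmic and has no anchor to remove. With abundance comparable, less color points to less association. She should therefore keep her full-length fusions and score them normally, recording pale pairs as weakened and blue pairs as having no detectable defect.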